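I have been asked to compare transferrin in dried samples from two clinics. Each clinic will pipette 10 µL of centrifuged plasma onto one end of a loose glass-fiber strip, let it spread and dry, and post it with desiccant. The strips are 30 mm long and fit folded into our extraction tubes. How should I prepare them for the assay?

Liquid travelling along a support may leave an uneven deposit. If I then sample different regions for different groups, geography will pose as biology. It reminds me of ocean surveys that miss regional warming, possibly because the ships' routes shift toward colder water.

On strips that separate whole blood, the first 5 mm beyond the red cells can give nearly twice the protein per area, so I would discard it and use 5 to 20 mm. But that error depends on selecting a piece and letting its area stand for volume.

Here I already know the volume, and the entire strip fits in the tube. Wherever the protein settles, it goes into my extraction. Trimming would only lose part of a measured dose. I will extract each strip whole and calculate concentrations on the basis of 10 µL.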